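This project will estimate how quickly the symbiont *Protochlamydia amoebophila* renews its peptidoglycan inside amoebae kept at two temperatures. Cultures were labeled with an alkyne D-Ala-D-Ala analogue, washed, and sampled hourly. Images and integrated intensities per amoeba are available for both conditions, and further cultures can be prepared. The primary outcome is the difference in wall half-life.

The existing curves will be treated as net retention, because leftover intracellular probe can replenish the wall and mask turnover, even with unlabeled competitor present. At each temperature, we will verify that a reversible inhibitor prevents labeling, then chase with it alongside vehicle, sampling densely during the first hour. Blocked totals will be fitted to L(t) = A·exp(−kt) + C, giving a half-life during arrest of ln(2)/k. Signal returning after inhibitor removal, without fresh probe, will indicate a reservoir. This symbiont may truly renew slowly, so we will accept the original curves if both chases agree.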